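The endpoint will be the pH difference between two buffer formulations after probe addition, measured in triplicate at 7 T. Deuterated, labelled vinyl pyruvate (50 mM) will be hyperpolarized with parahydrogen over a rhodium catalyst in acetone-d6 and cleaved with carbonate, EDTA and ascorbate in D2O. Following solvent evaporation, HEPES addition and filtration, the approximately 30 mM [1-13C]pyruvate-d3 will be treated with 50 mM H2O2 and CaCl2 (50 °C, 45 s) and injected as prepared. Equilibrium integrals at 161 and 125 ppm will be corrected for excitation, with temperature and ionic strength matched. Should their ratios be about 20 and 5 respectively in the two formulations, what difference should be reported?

Leftover labelled material is worth checking first, since 45 seconds may not complete the decarboxylation. However, pyruvate C1 appears near 171 ppm, and its hydrate and peroxide adduct lie further downfield. At 7 T, even the nearest is about 750 Hz from bicarbonate. Excess peroxide can form a little peroxymonocarbonate near 159 ppm, but that should also be resolvable. Incomplete conversion therefore costs signal without appreciably changing the ratio.

The probe also brings HEPES, residual carbonate and reaction products that could shift a weak buffer's pH. That would matter if you wanted the original values, but your endpoint is explicitly the pH after addition, so any shift belongs in the result. Likewise, D2O and ionic strength affect the apparent pKa, but with the same probe addition and matched conditions it cancels in the difference.

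With equilibrium, excitation-corrected bicarbonate/CO2 ratios, the difference is log10(20/5). Report that the first formulation is about 0.60 pH units higher than the second after probe addition, with the uncertainty from your triplicates.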